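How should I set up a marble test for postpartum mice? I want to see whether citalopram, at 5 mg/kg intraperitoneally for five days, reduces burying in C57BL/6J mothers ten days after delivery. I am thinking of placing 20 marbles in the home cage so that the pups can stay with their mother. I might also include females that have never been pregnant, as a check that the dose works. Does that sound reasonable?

Keeping the pups in is the natural choice, but your controls will then bury about one marble, often none, and you will have almost no decrease to measure. Moving the whole family to a new cage will not help. It is the pups' presence that holds burying down.

Give the final injection 30 minutes before the test. Put the dam alone on 5 cm of sawdust for those 30 minutes, with her pups kept warm in another room. Then add 20 marbles, allow 20 minutes, and count any that are at least two-thirds covered. Separate vehicle dams for exactly as long. If your setup is new, first check that separation raises burying, using five to eight untreated dams each way.

Expect your regimen to bring separated mothers down to roughly the with-pups level. It has no detectable effect on burying in never-pregnant females, perhaps reflecting heightened sensitivity during lactation, so those females cannot tell you whether the dose works in mothers.

Keep the dose, take the litter out, and report burying during pup separation.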